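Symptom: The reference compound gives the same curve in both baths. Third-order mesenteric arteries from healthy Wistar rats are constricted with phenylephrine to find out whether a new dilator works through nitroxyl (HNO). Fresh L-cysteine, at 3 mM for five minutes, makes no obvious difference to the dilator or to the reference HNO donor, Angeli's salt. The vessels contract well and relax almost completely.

Likely cause: Check whether your Krebs contains a metal chelator. Without one, cysteine can fail against Angeli's salt even at this dose and timing. Copper may be turning HNO into nitric oxide, though this has not been established. These runs say nothing about your dilator's mechanism, even if the same buffer has worked with diabetic arteries.

Remedy: Make all bath and wash buffer with about 26 µM EDTA and repeat both agents, with and without cysteine. Support for this fix is limited to Angeli's salt in rat mesenteric arteries, and contamination differs among laboratories, so verify that the reference is now inhibited in every experimental group.

Interpretation: Fit whole curves, since a scavenged donor may still produce nearly full relaxation at high doses. The fold shift equals 10^(control pEC50 − cysteine pEC50). Accept either a shift to the right or a smaller maximum, judged with confidence intervals. Once the reference is inhibited, an unaffected dilator points away from extracellular HNO, while an inhibited one favors HNO without settling the matter.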